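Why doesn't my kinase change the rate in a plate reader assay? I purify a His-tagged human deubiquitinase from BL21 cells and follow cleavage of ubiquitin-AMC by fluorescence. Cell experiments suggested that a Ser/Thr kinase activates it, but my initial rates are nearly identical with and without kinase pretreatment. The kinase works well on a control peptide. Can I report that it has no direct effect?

Dephosphorylate your enzyme and test the kinase on that material before reporting anything. E. coli has Ser/Thr kinases, and a recombinant protein can apparently emerge with enough phosphate to be active, despite having no kinase domain. Your two rates could match because the relevant sites were already filled. Evidence for this is limited, but you can check by intact mass spectrometry and skip pretreatment if the protein is unmodified.

Otherwise, save an untreated aliquot and incubate another with lambda phosphatase and 1 mM MnCl₂ for two hours at 30°C, alongside a mock without phosphatase. Use a dose beyond which the phospho-Ser/Thr blot signal falls no further. Repurify to remove the phosphatase, then give the stripped enzyme ATP and either active or kinase-dead kinase for an hour at 30°C.

Measure initial rates at equal enzyme concentrations, and normalize each phospho-signal to the His signal. If both drop with phosphatase and recover only with active kinase, phosphorylation probably stimulates cleavage. You need that recovery because handling damage also lowers rates. If the rates stay equal despite verified phosphate removal and kinase treatment, report no effect in this assay.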